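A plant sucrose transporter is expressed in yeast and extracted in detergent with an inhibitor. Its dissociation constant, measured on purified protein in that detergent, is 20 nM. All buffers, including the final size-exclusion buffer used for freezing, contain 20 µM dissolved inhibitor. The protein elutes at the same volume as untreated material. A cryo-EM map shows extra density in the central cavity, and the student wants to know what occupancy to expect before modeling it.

The final buffer still contains inhibitor, and that determines which equation applies. For occupancy f and free ligand concentration L,

df/dt = k_on × L × (1 − f) − k_off × f.

When drug is supplied only at extraction, later columns drive L toward zero, leaving f = f₀ × exp(−k_off × t). Neither the starting occupancy f₀ nor the off-rate can safely be inferred from energized membranes. Even a reputedly irreversible inhibitor may then be absent, which is the reason for dosing after purification. A size shift would offer no reassurance, since it could reflect a captured host complex.

Here the column continually replenishes L. Setting df/dt to zero gives

f = L/(L + Kd) = 20,000/(20,000 + 20) ≈ 0.999.

Because Kd was measured on purified protein in the same detergent, this estimate assumes no membrane gradient. The site should be essentially full, and no additional dose is needed.

Refine the map and fit the inhibitor as usual. Ligand retention varies between labs and proteins, so check that the density matches the compound's shape in both half-maps.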